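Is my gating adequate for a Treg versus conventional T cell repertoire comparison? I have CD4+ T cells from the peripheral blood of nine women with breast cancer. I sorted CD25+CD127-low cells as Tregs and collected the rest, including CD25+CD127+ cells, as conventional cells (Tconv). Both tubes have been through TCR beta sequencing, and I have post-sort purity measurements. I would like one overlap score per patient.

Yes, your gates are suitable. Pooling becomes a problem inside breast tumors, where CD25+CD127+ cells can resemble activated Tregs and share clones with them, inflating apparent Treg–Tconv overlap. Your cells came from blood, where that population is mostly conventional memory or activated cells, so leave it in Tconv.

For each patient, calculate the Morisita–Horn similarity, 2Σpq/(Σp² + Σq²), where p and q are each clone's frequencies in the two tubes. As usual, check whether your measured impurity explains clones that are abundant in one tube and rare in the other.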